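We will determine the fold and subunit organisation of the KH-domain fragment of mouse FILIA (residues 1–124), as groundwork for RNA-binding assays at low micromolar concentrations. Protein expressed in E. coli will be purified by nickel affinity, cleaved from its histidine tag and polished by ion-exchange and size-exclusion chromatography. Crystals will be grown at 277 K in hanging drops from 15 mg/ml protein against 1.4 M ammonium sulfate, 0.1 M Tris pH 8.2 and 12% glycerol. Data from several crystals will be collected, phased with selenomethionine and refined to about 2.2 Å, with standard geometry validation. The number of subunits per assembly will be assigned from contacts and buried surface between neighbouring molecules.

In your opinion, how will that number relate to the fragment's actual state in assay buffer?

If this work gave the wrong subunit number despite excellent refinement statistics, the faulty step would be deciding which crystal contacts persist in solution. Geometry validation cannot test that, and additional crystals of the same form simply repeat the packing. At 15 mg/ml, a fragment of roughly 14 kDa is at about 1 mM, several hundred times the assay concentration, and ammonium sulfate favours the burial of hydrophobic surface. A weakly associating monomer could therefore appear as a dimer.

For that to mislead, the contact would have to look like a biological interface while having a dissociation constant of roughly tens of micromolar or weaker. Every crystal contains contacts, but most incidental ones are small and patchy, burying a few hundred square ångströms per subunit. Stable interfaces typically bury around a thousand or more, with a complementary hydrophobic core and often twofold symmetry. A 2.2 Å structure is good enough to distinguish these, provided that symmetry mates are examined as well as the asymmetric unit. Errors are concentrated among borderline interfaces, and nothing given suggests that this fragment has one. KH domains are capable of true self-association, so a dimer would not itself be suspicious.

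The preparation also offers some protection. The tag is removed, eliminating one source of artificial contacts, and the size-exclusion step, if calibrated, gives an approximate size in ordinary buffer at well below the crystallisation concentration. Shape affects elution, but a clear disagreement with the proposed assembly should be noticeable.

The assigned number will most likely match the fragment's predominant state in assay buffer. In particular, a dimer with an extensive, well-packed interface should be expected to persist at low micromolar concentration. Only a marginal interface or a conflicting elution volume would give reason to withhold the assignment until light scattering or analytical ultracentrifugation in assay buffer settles it.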